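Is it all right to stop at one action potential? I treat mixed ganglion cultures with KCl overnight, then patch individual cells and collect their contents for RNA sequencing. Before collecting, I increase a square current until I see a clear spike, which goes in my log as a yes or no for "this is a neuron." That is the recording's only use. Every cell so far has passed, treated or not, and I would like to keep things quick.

**Best answer:** Yes, stop there. Ending at the first spike causes trouble when you are comparing excitability, because a sudden step can fire a neuron before its sodium channels inactivate, even when its sodium current is reduced. For that purpose you would add ramps and take the steps up to four times rheobase.

You are only confirming cell identity, so a stimulus that fires even a weakened neuron is just what you want. Keep your square pulses, use the same spike criterion in both groups, and collect the RNA promptly.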